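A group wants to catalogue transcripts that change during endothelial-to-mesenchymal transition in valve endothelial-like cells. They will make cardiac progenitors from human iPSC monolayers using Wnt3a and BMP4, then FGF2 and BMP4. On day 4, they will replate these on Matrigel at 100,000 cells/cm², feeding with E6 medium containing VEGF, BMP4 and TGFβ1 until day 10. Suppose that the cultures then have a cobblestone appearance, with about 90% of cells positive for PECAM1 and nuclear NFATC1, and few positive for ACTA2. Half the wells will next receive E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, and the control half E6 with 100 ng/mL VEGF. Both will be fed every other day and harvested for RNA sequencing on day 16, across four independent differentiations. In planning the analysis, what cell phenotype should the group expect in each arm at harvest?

With cobblestone morphology, 90% of cells positive for PECAM1 and nuclear NFATC1, and little ACTA2, I have little reason to fear a failed differentiation or a culture that is already mesenchymal. Four independent differentiations should also expose an odd batch. Removing VEGF and giving these cells strong TGFβ1 stimulation should loosen their junctions and induce mesenchymal genes. FGF2 can oppose the induction of ACTA2, but it also supports mesenchymal growth, so I think it is more likely to make the cells fibroblast-like than to prevent the transition.

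What keeps the controls endothelial until day 16? VEGF supports endothelial survival and identity, and withdrawing TGFβ1 and BMP4 should help. Yet all my evidence about these cells comes from day 10. Endothelial cells made from iPSCs are immature and prone to mesenchymal drift, and these have spent six days in factors that promote the transition, becoming a cell type poised to undergo it, although labs report mixed results on such drift without induction. E6 contains no added TGFβ, but nothing in it blocks what the cells make themselves or what Matrigel retains. The remaining tenth of the population also has six more days to expand.

If the controls drift, transcripts that rise in both arms will show shrunken differences or none. The catalogue could then miss central transition genes while favoring direct responses to FGF2, TGFβ1 and VEGF. Replication would not reveal this, because all four differentiations could drift alike, and bulk sequencing would not distinguish converting cells from an expanding minority.

I would therefore expect the treated arm to be largely mesenchymal, with reduced PECAM1 and CDH5, increased FN1 and collagens, and variable ACTA2. I would expect the controls to be mixed, retaining more endothelial character but including cells partway through the transition, some positive for ACTA2. I am fairly confident about the treated arm and only moderately so about the controls, whose drift could be slight or extensive. I would sequence day 10 cells from each differentiation as the reference for both arms, and stain sister wells for PECAM1 and ACTA2 at harvest.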